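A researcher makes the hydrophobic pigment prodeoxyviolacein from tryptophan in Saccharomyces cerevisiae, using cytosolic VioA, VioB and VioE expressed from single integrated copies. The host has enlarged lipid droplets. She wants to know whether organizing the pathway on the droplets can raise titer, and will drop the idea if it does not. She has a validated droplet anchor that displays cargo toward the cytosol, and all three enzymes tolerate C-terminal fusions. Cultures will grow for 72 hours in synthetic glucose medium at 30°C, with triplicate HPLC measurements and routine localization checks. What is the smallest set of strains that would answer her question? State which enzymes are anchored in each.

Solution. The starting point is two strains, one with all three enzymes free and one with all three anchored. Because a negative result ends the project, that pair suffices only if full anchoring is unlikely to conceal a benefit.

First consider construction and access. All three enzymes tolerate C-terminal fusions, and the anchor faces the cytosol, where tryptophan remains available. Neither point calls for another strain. Next consider whether the surface can carry all three. They would share one anchor and one finite area, and neither single gene copies nor enlarged droplets establish that there is room. Each could be present in reduced amounts and still look correctly localized. How much that matters cannot be calculated from these facts. It has been found experimentally that co-anchoring can yield much less than the best single fusion, even on enlarged droplets. The evidence is thin, however, and some labs see no penalty in other pathways.

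She therefore needs a strain with a single anchor. VioE is the best candidate, because it acts on the bulky two-indole dimer and is the step nearest the hydrophobic pigment, whereas VioA uses soluble tryptophan.

The smallest set is two strains in the same host: the parent with nothing anchored, and one with only VioE anchored. A reproducible gain answers her question, and any later combination should be judged against that single fusion. If there is no gain, she should try VioA alone before dropping the idea.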